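Dear student,

Comparing the two faces of a mouse ear is meant to show how much pigment ultraviolet light adds to the exposed one. But the shaded face loses pigment from its deeper layer, for reasons unknown, so the comparison overstates the gain.

In some protein interaction screens, each pair's light output is divided by a measure of the partners' abundance. Background can grow more slowly than that measure, so the division penalises abundant pairs and flatters scarce ones. Both methods credit the subject with something the yardstick did. Now consider your plan.

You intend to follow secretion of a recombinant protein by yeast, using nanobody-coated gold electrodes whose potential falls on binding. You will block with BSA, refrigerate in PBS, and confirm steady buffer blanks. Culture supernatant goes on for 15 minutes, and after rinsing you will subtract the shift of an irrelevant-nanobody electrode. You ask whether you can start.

Your second electrode is the shaded face, presumed untouched by the treatment. Like the screen's divisor, it also supplies a correction that nobody has tested across real samples. In fact, its potential can rise after contact with nontarget proteins, despite BSA, and even when they rinse away. We don't know why. Supernatant contains such proteins and your blanks do not. Subtracting that rise from a fall would make your yeast look more productive than they are.

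The ear needs unexposed animals, and the screen a fitted background line, but you can steady the reference itself. Before starting, store all electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS. Rinse with PBS, allow 15 minutes in blank buffer, then rinse and record baselines in 0.001× PBS. Since yeast medium may behave differently, challenge spares with your standards and with supernatant from a nonproducing strain. Begin once the controls stay within blank variability and only the sensing electrodes follow concentration.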